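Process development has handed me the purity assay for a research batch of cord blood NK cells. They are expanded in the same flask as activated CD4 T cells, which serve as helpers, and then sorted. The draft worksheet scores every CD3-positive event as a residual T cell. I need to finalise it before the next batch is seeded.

That rule could fail a good batch, because NK cells can pick up CD3, and look CD4-dim, after touching activated T cells. I will dye-label the NK cells before seeding and define purity as the share of live cells bearing that label or, once division dilutes it, CD56 plus NKp46 or CD16. Both sort and assay should keep dim events, counting those with T cell brightness as contaminants. Evidence is thin and may not extend to cord blood, so I will check CD3-dim cells by microscopy and for T cell transcripts.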